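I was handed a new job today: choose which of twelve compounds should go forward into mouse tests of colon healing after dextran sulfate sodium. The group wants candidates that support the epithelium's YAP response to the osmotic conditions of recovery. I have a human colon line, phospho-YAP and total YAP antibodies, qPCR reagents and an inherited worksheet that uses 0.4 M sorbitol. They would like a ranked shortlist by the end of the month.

A quick ranking from that worksheet would select compounds against a response that runs the wrong way. At 0.2 M sorbitol and beyond, LATS is activated and YAP phosphorylation climbs. Around 0.1 M, phosphorylation declines and target genes are induced, because OXSR1 holds back the Hippo kinases through RhoB and F-actin. I need to establish the right baseline before scoring anything.

First, I will take the dose from the animal. Injured minus uninjured osmolality in mOsm/kg gives the approximate sorbitol addition in mM. Early in colon regeneration that difference is about 100, so I need 0.1 M.

Second, I will make 1 M sorbitol in medium, put 222 µL into each 2 mL well, and lyse after 20 minutes. Controls will get 222 µL of medium. If the change is slight, I must resist adding more.

Third, I will look for less phospho-S127 and phospho-S381 per unit of total YAP, and confirm higher CTGF and CYR61 expression in companion wells.

Fourth, I will find the crossover in our line with 0, 0.05, 0.1, 0.2 and 0.4 M, holding density and time steady, and explore timing afterward. The top dose should supply the contrasting increase. The mild response rests on little evidence and other labs' findings vary, so if it is absent here I will tell the group before screening.

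Fifth, I will check that OXSR1 knockout erases both the decline and the gene induction, and that the decline persists after NLK knockdown. NLK can briefly send YAP into the nucleus under harsh stress, but I cannot borrow that explanation.

Only then will I compare each compound with its vehicle, with and without 0.1 M sorbitol, favoring those that deepen the decline and strengthen induction. My shortlist will note that the connection between luminal osmolality and pathway activation in animals remains correlative.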